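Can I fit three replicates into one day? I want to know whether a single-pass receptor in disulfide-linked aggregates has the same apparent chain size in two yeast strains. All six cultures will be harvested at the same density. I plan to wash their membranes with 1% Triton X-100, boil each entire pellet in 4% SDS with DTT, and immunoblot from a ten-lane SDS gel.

Growth phase would be most people's concern in a strain comparison, but harvesting at matched density deals with it.

What could upset the schedule is removing lipid from around an anchored aggregate, since such material can consolidate, probably through its exposed membrane-spanning stretches. After Triton, it may no longer dissolve in urea-based focusing buffer and is lost on clarification. Your aggregates may well enlarge too. To lose them, however, you would need a solvent too weak for the enlarged form, and SDS with reductant dissolves it. You are treating the whole pellet that way, and earlier clumping does not change the length of a chain.

Keep the wash and process all six together. Prepare the membranes in the morning, boil and run the samples in the afternoon, and alternate the strains across the gel beside a marker. Transfer that evening, and compare mobilities after overnight antibody incubation.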